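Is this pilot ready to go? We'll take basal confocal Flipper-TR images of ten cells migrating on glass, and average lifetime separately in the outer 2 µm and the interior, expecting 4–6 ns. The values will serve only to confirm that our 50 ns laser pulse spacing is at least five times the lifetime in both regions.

Your outer region sits where an instrument can blend the intended surface with an adjacent one. You should indeed expect a high-lifetime rim there, probably because the section includes unadhered membrane, which reads about 0.25 ns above membrane stuck to glass. That misleads people when the quantity they want is similarly small, such as a tension gradient totalling 0.2 ns.

Your decision, however, changes only if a lifetime exceeds 10 ns. A quarter of a nanosecond can't take you there from 4–6 ns. Besides, the pulse spacing has to accommodate all the light you collect, whichever membrane emits it.

Run the pilot as written, with the outer pixels included. Multiply the longer of the two lifetimes by five, and keep your laser setting if the product is no more than 50 ns.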